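Cells washed from a resting mouse's abdomen are often called macrophages if they display the protein CD115. Yet apparent dendritic cells display it too, inflating the count. Among cells that also bear CD11c, a stain for another protein, RELMα, picks out the macrophages.

Microbiologists meet this trouble when they identify an inoculated staphylococcus by seven conserved genes. Bacteria already living in purchased mice can match at all seven, so failed colonisation passes for success. In both cases, the identifying feature has more than one owner.

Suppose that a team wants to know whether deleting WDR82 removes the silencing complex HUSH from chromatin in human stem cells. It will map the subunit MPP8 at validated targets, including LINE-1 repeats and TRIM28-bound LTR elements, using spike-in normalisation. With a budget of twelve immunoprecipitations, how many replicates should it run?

Here too, one tag stands for one entity, and repetition will only measure the sum of its owners more precisely. MPP8 corresponds to CD115, and TRIM28 complexes to the resident bacteria. In mouse stem cells, WDR82 loss raises MPP8 at TRIM28-bound elements even as HUSH departs. Human cells may differ, but six replicates per genotype could confidently give the wrong sign.

Because MPP8 can bind without HUSH, even at true targets, spend half the budget on the defining subunit, TASOR, preferably tagged at its own gene. Run three replicates of each protein in each genotype. Analyse sites with and without TRIM28 separately, and let TASOR decide whether HUSH has left.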